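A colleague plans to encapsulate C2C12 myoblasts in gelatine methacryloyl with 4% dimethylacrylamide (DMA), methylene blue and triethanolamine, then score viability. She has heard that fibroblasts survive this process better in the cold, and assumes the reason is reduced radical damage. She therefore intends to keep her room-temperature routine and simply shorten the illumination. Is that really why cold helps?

The effect is real in NIH-3T3 fibroblasts: at this DMA level, curing at 4 °C roughly doubles day-two viability. The explanation is less settled. Cold may limit radical damage, and it may slow DMA uptake. What is known is that DMA itself kills those cells and that most remains unreacted after a short cure. Switching the lamp off sooner leaves that exposure in place.

She should lower DMA to 2% and cure promptly after adding cells. Because myoblasts are a different cell type, she should share one batch among her usual routine, cold curing with warm washing, and cold curing with cold washing, all on the same clock. For the cold gels, she can use about ten minutes at 625 nm and 4 °C, once a cell-free sample made that way has held together for an hour at 37 °C.

She should then count live cells after a day or two, adopt each cold step that improves survival, and retain her bench routine if neither does.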